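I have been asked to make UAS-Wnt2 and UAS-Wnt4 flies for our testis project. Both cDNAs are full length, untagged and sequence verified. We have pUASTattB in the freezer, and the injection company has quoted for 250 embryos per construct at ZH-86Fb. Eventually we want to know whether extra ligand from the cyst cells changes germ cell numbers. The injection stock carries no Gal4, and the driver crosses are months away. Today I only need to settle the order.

Having no driver doesn't make this safe. These ligands in pUASTattB can kill injected animals before they breed, probably because the hsp70 promoter leaks. Extra embryos, diluted DNA and cooler rearing may all fail to help. I'll therefore order both in an attB UAS backbone with gypsy insulators flanking the cassette, and confirm both elements on the map. Evidence for that fix is limited, and labs disagree about Wg, which sometimes works in the plain vector. I'll inject a harmless control alongside and compare larval and pupal survival before ordering more.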